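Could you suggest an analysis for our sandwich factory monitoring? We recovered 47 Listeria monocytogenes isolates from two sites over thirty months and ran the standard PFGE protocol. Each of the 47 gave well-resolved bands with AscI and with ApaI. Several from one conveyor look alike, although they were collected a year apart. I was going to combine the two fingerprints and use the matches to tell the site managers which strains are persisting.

Go ahead with the combined analysis. Insisting on two fingerprints is misleading when whole clones give no ApaI pattern, as some L. innocua clones do, because residents then drop out of the comparison. All 47 of your isolates cut with both enzymes, so you will lose none.

First, normalise the gels against your size standard and cluster the profiles using Dice similarity, UPGMA and 1.5% position tolerance. Confirm the matches by eye, and give isolates the same pulsotype when they are indistinguishable with both enzymes.

Next, set your definition of persistence before linking the types to dates. Recurrence at one site over at least six months is a reasonable choice. For each site, list every pulsotype with its first date, last date and sampling locations.

The conveyor isolates will meet that definition if both patterns match. Tell the managers that recurrence can reflect either a niche in the equipment or repeated entry with ingredients, and have them investigate both. Genome sequencing can provide finer resolution if a decision requires it.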